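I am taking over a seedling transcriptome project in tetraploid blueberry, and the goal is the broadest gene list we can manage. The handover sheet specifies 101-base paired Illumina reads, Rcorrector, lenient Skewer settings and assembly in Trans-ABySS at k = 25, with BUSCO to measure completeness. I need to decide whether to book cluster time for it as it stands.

Blueberry, lenient Skewer settings and k = 25 together make me pause. When SOAPdenovo-Trans does the assembling, that mix loses about half the BUSCO genes obtainable with a strict trim. For that program I would send the corrected reads through Trimmomatic, clipping adapters and using the Q15 sliding window, and put up with losing almost a quarter of them. I wouldn't write it off when comparing assemblers, either. With strict filtering and k = 21 or multiple k-mers, it can recover as much as Trinity or more.

But the sheet says Trans-ABySS, and sharing a k-mer size doesn't give it the same weakness. Like Trinity, it copes well with lightly trimmed reads and usually turns them into a slightly more complete assembly. Strict trimming would improve most other quality measures, but I have been asked for breadth of gene recovery, and the lenient settings serve that goal.

I'll leave the pipeline as specified, book the cluster time and run BUSCO on the output.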